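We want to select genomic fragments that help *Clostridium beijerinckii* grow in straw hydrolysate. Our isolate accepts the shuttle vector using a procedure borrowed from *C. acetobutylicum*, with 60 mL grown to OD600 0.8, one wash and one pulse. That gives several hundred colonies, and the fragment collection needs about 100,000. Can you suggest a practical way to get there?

Repeating that preparation would take hundreds of pulses, so try younger cells first. In *C. acetobutylicum*, a procedure built around collection at OD600 0.2–0.25 can raise yield by orders of magnitude. Experience is uneven even in that species, and your isolate's best density needs measuring.

1. Grow anaerobic cultures to OD600 0.2–0.25, 0.5 and 0.8. Allow about 300 mL for the earliest, since it contains the fewest cells per millilitre.
2. Pellet at 4°C and give each two washes in ice-cold, oxygen-free electroporation buffer.
3. Resuspend the youngest in 1/200 of its culture volume, and match the others to that cell concentration.
4. Pulse equal amounts of vector, retaining the DNA preparation and settings your isolate already tolerates.
5. Give every sample four hours of recovery, because unequal outgrowth can masquerade as better uptake.
6. Plate dilutions, then divide colonies by both the micrograms used and the fraction plated.

Repeat on another day, then scale up the best density by adding volume. Test a thawed aliquot before relying on stocks frozen in 10% DMSO.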